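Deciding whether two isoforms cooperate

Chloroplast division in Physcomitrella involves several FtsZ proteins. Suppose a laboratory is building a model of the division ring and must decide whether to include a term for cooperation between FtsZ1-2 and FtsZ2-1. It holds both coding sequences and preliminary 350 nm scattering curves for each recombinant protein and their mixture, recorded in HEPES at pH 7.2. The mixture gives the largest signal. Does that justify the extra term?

These curves cannot settle the matter. Both proteins aggregate near neutral pH, and aggregates scatter light too. Imitating the stroma or borrowing Arabidopsis conditions is a poor start, and increasing KCl also causes precipitation. The experiment should be repeated with protein kept alkaline throughout.

1. Remove the longer predicted transit peptides, 86 residues from FtsZ1-2 and 42 from FtsZ2-1. Express cleavable N-terminal His₆-SUMO fusions by autoinduction at 22–25 °C.
2. Lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol. Set the pH with KOH because sodium is inhibitory. Cleave the tags with 0.5 mM GDP present for stability.
3. Select each isoform's dialysis or gel-filtration buffer by exchanging aliquots into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl. Centrifuge, and choose whichever leaves more protein in solution.
4. Assay at 25 °C in **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. Add 5 mM GTP to 7.5 µM protein and record at 350 nm.
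5. After 5–10 minutes, adsorb a sample, still containing glycerol, to a grid for 30 seconds. Wash three times with water and stain with 2% uranyl acetate. Confirm by electron microscopy that filaments are absent when GTP is omitted.

To test cooperation, compare 3.75 µM of each isoform together against 7.5 µM of each alone. Single isoforms normally show a lag. A mixture may lose it, but that suggests synergy only at equal total protein, since concentration itself speeds assembly. FtsZ2-1 also scatters more strongly, so amplitude alone is insufficient.

The recipe rests on limited, qualitative solubility evidence and is not a proven optimum. Rates obtained at pH 10 should not enter the model as chloroplast rates.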